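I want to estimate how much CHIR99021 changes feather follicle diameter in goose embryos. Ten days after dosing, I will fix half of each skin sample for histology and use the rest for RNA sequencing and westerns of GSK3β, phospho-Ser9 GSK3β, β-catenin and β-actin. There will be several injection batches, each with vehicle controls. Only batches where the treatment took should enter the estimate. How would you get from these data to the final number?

Base batch inclusion on the downstream proteins, with no condition on total GSK3β, because that choice decides whose follicles you measure. At ten days, treated goose skin gives a weaker GSK3β signal than control skin. Keeping only batches with matched bands could remove those that responded and distort your estimate. Don't select for a fall instead. Its cause is unknown, and it is temporary, giving way to recovery or overshoot.

Work through the rest in this order.

1. Before fixing the inclusion rule, blot replicate treated and vehicle skins at your dose and ten-day harvest.
2. Normalize total GSK3β and β-catenin separately to β-actin, with a total-protein stain to reveal any shift in actin. Using GSK3β as the loading control would make other proteins look higher wherever it had fallen.
3. Try raised β-catenin as the rule, since GSK3 normally marks it for destruction. Confirm that it distinguishes treated samples from the variation among vehicle replicates.
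4. If the distinction is unclear, blot LEF1 and c-Myc, which also increase in this tissue after treatment.
5. Tabulate phospho-Ser9 and total GSK3β next to any ratio. The ratio doubles when the total halves and the phospho band stays put, so it could suggest a gain that never occurred. Ser9 should not determine inclusion, as the drug acts by competing with ATP.
6. Don't let the sequencing veto a batch. Wnt pathway enrichment can be missing even when these proteins are raised.
7. Fix the rule before looking at the histology, and apply it to every batch. Average follicle diameter within each embryo, subtract the vehicle mean from the treated mean within each included batch, and combine those differences, reporting the uncertainty and any exclusions.

Include every batch whose downstream proteins show a response with comparable loading, however faint or strong its GSK3β band.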